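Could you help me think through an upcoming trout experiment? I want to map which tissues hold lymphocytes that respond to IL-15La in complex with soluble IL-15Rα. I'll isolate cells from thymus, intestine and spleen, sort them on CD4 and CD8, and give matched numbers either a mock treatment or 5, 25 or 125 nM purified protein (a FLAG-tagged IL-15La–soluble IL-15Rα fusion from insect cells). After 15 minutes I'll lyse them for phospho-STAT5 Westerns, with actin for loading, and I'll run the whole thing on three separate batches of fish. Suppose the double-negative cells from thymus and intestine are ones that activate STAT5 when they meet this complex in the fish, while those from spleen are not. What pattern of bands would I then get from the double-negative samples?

Your ligand is a covalent fusion, whereas the complex in the fish is held together noncovalently. To change your pattern, the tether would have to block receptor engagement or let the protein activate cells that ignore the natural complex. Neither is likely. In the IL-15 family, the alpha chain holds the cytokine and presents it to the signalling chains, and a flexible linker mainly keeps that pair together. It may shift potency, but it cannot supply signalling receptors to cells that lack them, and your 25-fold dose range leaves room for a moderate shift.

I would therefore expect a phospho-STAT5 band, at roughly 90 kDa, in the treated double-negative cells from thymus and intestine, clearly above their mock lanes. It should strengthen from 5 to 125 nM, or level off early if the lower doses already saturate the response. The spleen double-negative lanes should look like their mock at all three doses, either blank or with the same faint basal band. Actin, at about 42 kDa, should be even across each set.

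Fifteen minutes suits direct STAT5 phosphorylation and leaves little time for newly made secondary cytokines to contribute. Thymus and intestine need not give equally strong bands, since intensity also reflects the fraction of double-negative cells that respond. Overall intensity may vary among your three batches, but induction in thymus and intestine, and its absence in spleen, should repeat.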